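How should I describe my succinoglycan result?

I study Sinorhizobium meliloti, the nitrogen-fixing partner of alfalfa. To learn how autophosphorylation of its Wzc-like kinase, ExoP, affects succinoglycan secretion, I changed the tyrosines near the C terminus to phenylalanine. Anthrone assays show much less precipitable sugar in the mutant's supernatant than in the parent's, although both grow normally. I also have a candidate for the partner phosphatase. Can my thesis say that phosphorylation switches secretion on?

That sentence could give the regulation the wrong sign. In this family, an unmodified tail tyrosine can grip the adjacent subunit through its hydroxyl. Both phosphate and phenylalanine can release that grip, so your poor producer might be imitating permanently phosphorylated ExoP.

Return to the native tail. Locate the Walker A lysine by alignment and change it to alanine, keeping the protein because export may need it. Delete the candidate phosphatase in a second strain, and combine both changes in a third. Repeat your anthrone assays beside the parent, normalizing to biomass.

If inactive ExoP gives more polymer and the deletion gives less, phosphorylation inhibits secretion. The opposite pattern supports your sentence. The double mutant should resemble inactive ExoP if the phosphatase works by undoing its activity. Blot for ExoP and phosphotyrosine, expecting the deletion strain's phosphotyrosine signal to disappear in the double mutant.

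Evidence for this reversal comes from just one organism, and some systems do need kinase activity. Call your original mutant unphosphorylated-like only if it matches inactive ExoP.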